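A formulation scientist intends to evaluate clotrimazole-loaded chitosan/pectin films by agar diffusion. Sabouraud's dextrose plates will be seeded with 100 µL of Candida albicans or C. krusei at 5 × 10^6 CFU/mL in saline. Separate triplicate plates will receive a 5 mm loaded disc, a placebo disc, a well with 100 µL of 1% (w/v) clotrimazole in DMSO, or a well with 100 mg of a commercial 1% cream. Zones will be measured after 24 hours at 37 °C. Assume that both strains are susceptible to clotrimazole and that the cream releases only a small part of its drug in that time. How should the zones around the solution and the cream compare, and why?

In agar diffusion, a drug must leave its vehicle, dissolve in the water of the gel and spread outward while the lawn grows. The edge of the zone marks where it reached an inhibitory concentration in time to stop visible growth. Zone size therefore reflects delivery as well as dose.

The two wells contain the same dose, since 100 µL of a 1% solution and 100 mg of a 1% cream each hold 1 mg of clotrimazole. In DMSO, the drug is already dissolved and enters the agar promptly. Some will precipitate as the solvent mixes with water, but this still leaves a saturated source. In the cream, the lipophilic drug is largely held in the oily phase or as solid particles, and only a little escapes within 24 hours.

Could the DMSO itself account for the larger zone? It takes sustained concentrations of roughly several percent or more to suppress Candida. DMSO diffuses quickly, and 100 µL amounts to only about 0.5% of a 20 mL plate, so strongly inhibitory levels should be brief and confined near the well. Clotrimazole acts on susceptible strains at roughly a microgram per millilitre or less, so it remains effective farther out. Any narrow rim of solvent inhibition would lie inside the drug's zone, leaving the measured edge to be set by clotrimazole.

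The solution should therefore give larger zones than the cream against both C. albicans and C. krusei. The cream should still give a smaller, measurable zone, because even a small fraction of 1 mg is inhibitory. Diameters will not be proportional to the amounts released, as they rise only slowly with concentration, and they may differ between the species. The difference between the two wells reflects faster availability of the same drug from solution.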